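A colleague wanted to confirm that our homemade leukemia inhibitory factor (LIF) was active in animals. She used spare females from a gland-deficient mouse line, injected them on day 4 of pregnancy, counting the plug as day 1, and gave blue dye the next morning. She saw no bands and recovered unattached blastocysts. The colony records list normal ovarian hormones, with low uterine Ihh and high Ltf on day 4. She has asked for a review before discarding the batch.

Calling this batch inactive could blame the protein for a uterus that was not ready. Low Ihh with high Ltf points to weak progesterone action, which can slow priming without stopping it. Good LIF may therefore fail on day 4 and work on day 5.

She should keep the batch and check its activity on day 4 in glandless mice with normal progesterone responses, if any are available. To use the present line, she needs to proceed as follows.

First, measure Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5 against day 4 controls. If the first three rise and Ltf falls toward control values, the window has shifted. Normal hormone levels do not exclude this. If the targets stay low or the progesterone receptor is absent, a later injection is unlikely to work.

Second, inject on the best-matching day. This choice matters most. For a one-day lag, give 50 µg intraperitoneally at 09:00 on day 5, then give dye and collect on day 6. That schedule comes from a single line, so her own profile should decide.

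Third, collect vehicle-treated mutants alongside, since unaided implantation could make a bad batch look active. Confirm attachment by COX2 staining around embryos. Spare protein can go to a day 4 group to demonstrate the shift.

Fourth, judge decidualization separately, comparing day 7 rescued mutants with day 6 controls. Reduced Bmp2 and Wnt4, or vessels within the normally avascular primary decidual zone, can follow late rescue even with active protein.

Finally, test whether longer priming removes any such defect by inducing diapause. Ovariectomize both genotypes on the morning of day 4, and give 2 mg progesterone subcutaneously daily from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously plus 50 µg LIF. Score attachment on day 10 and decidualization on days 11 and 13. Success would not establish that these females can deliver pups.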